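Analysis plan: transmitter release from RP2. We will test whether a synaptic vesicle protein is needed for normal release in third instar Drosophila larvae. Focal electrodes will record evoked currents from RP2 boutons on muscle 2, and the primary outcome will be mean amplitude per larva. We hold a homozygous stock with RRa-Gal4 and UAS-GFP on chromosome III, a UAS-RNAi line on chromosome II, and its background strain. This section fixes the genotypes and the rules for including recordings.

The natural first choice is to cross the driver stock directly to the RNAi line. However, all offspring would inherit a single driver-GFP chromosome, which at this age labels essentially only aCC on muscle 1. Normal currents on muscle 2 could then mean that RP2 was barely targeted. Two copies add RP2, with terminals on muscles 2, 9 and 10.

We will therefore supply the driver from both parents. Writing D for driver plus reporter and U for the RNAi, we will build U/U; D/D using double balancers and cross it to D/D. The primary comparison will be U/+; D/D against background-matched D/D larvae.

The evidence for this dosage effect is qualitative, and laboratories disagree. Before recording, we will stain both final genotypes for GFP and HRP at our stage and temperature, tabulate the fraction of hemisegments labeled on each muscle, and verify protein loss in RP2 itself.

Because muscle 2 has several inputs, only recordings from boutons traceable to RP2 will qualify. Unchanged currents without verified knockdown will be reported as inconclusive.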